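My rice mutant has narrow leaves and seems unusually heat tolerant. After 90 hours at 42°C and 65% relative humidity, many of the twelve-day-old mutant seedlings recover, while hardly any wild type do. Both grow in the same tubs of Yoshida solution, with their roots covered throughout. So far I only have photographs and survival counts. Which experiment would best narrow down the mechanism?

Repeat the assay with both genotypes at 65% and near 100% humidity, matching temperature, duration, and solution supply. Full tubs don't stop shoots from transpiring themselves to death, so your current test partly rewards holding on to water. Saturated air will probably rescue some wild type, although it reduces leaf cooling. After ten days of recovery, subtract wild-type survival from mutant survival at each humidity. Provided survival hasn't hit the ceiling, a reduced difference in humid air implicates water retention, and a leftover difference suggests other defenses. Evidence across cultivars is lacking, so check the rescue's size in yours.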